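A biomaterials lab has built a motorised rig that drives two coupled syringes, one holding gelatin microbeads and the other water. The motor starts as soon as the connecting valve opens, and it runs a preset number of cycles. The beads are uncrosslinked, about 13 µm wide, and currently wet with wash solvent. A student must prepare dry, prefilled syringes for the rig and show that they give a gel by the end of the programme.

**Question 1. How should the student dry the beads, and why?**

She should lay them out thinly with good ventilation for 24 hours at 25 °C, around 25% relative humidity and atmospheric pressure. After confirming a steady mass, she should seal them with no vacuum stage. Unheated high vacuum looks harmless, yet it makes the powder slower to hydrate. Beads adhere under shear only once their surfaces have taken up water, so the rig would probably spend much of its short programme moving beads that cannot bond. A motor makes the strokes repeatable but does not remove that delay.

**Question 2. How does she show that the powder is ready?**

Weight says nothing about wetting speed, so she first watches a 20 µL water droplet on the powder, which should soak in within about a second. She then loads 400 mg of beads opposite 1.6 mL of water, excludes air, and programmes 100 complete cycles at one per second and 25 °C. The product goes immediately onto a parallel-plate rheometer set to 25 °C, 1 Hz and 0.5% strain. A storage modulus of roughly a hundred pascals is the expected scale.

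**Question 3. What if the powder fails, or some has already been vacuum-dried?**

Vacuum-dried powder should get a programmed 60-minute pause between water contact and cycling. For any slow-wetting or weak batch, she runs three syringes with the pause and three without. If the pause restores stiffness, hydration was the bottleneck, and the pause stays for that batch. Cycle number, bead size and air must match, since an air pocket as large as the water volume can raise the modulus about tenfold. Evidence for the drying effect is limited to one porcine gelatin, so she should repeat both checks if she changes gelatin or stores the syringes with desiccant.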